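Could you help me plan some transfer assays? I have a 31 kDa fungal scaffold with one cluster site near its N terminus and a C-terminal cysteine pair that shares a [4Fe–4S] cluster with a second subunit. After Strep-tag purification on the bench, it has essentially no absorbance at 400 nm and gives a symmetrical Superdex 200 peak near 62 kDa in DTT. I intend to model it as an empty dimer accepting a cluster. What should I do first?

Test whether that dimer is really empty. Zinc or another adventitious metal could tie the C-terminal cysteines together, survive DTT and escape your spectrum. Your true acceptor might be a monomer.

Start with an overnight, room-temperature soak in 100 mM dipicolinic acid and 25 mM MOPS, pH 7.0. Compare it with untreated stock on your calibrated Superdex, loading equal concentrations in degassed, reducing buffer.

Meanwhile, change both C-terminal cysteines to alanine and verify folding. That construct should be monomeric even without soaking. Delete the N-terminal site separately to see whether the bridging pair suffices.

After removing chelator, give the monomer 5 mM DTT and up to twelvefold ferric chloride and sodium sulfide overnight without oxygen. Desalt and look promptly for colored dimer, which the alanine construct should lack. Expect incomplete conversion. Assay iron and sulfide, allowing for the N-terminal clusters.

If these results line up, use stripped monomer in your assays and model dimerization upon loading. Keep your present model if the dimer withstands both mutation and verified metal removal. This advice has narrow in vitro support, so measure metals before and after soaking.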